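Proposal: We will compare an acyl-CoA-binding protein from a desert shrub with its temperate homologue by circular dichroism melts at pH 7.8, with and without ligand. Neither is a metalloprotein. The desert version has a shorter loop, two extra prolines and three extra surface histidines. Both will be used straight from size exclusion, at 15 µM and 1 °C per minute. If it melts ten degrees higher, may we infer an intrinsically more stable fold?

Review: Apparent Tm often depends on concentration and heating rate, but you have matched both, so I have no objection there.

My reservation is that the two proteins differ in what their surfaces could collect on the way to the cuvette. Identical handling does not guarantee identical cargo. When one molecule retains something that binds its folded form, it borrows stability, and a melt cannot separate what is borrowed from what is built in.

The extra histidines make trace metal a candidate at this pH. If the desert protein holds more of it, the gap will widen in just the direction you hope for, and you could credit the prolines or the loop with the work of a contaminant. I don't know that this happens in these plant proteins, but a clean monomer peak would not exclude it.

The inference therefore needs another control, because proteins with no biological use for metal can still take up ions such as zinc, which may raise their melting points. Please divide each stock and leave half as purified. Treat the remainder, the buffer and the ligand in separate tubes with pH-equilibrated Chelex, starting at 50 mg/mL for an hour. Remove the beads, remeasure pH and concentrations, and melt all conditions in triplicate. If Tm falls because metal was removed, a second treatment should lower it no further, and one equivalent of the suspected metal should raise it again, which helps exclude damage. Claim only the difference that remains between the treated proteins.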